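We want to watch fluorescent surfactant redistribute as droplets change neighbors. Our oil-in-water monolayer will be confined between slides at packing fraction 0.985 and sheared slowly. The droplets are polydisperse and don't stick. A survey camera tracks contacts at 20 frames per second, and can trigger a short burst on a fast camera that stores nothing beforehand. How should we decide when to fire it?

You are forecasting a local event from the slow approach to it. That works only if the approach keeps its pace to the end, which slow driving cannot promise. When the last stage is a jump, a trigger placed near the finish gives no warning.

The tempting signal here is the classical one, when the water junctions at either end of a contact are about to touch. Yet in dense, confined emulsions, a contact can show a flat part about one junction width long in one survey frame and be gone in the next. Non-sticky droplets do this too, for reasons still unknown. You would record the aftermath and miss the exchange.

Calibrate first, with untriggered fast recordings of many events. Measure flat length, junction width and junction center separation, and locate the start of rapid collapse. Repeat at other frame and shear rates, since one junction width is only a rough figure from one system. Then put the trigger comfortably above your measured onset, allowing for one survey frame plus the camera's delay. Check that trial bursts open on a contact that is still shrinking slowly.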